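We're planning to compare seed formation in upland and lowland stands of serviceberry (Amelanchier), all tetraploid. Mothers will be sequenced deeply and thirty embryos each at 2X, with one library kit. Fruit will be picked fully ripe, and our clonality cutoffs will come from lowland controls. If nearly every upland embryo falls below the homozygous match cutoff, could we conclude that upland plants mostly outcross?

You'd be defining a positive in one population and then interpreting its absence in another. A boundary drawn that way can exclude real cases of a different sort, creating the very contrast you report. In metabolite analysis, a default intensity filter can erase weak companion ions, so compounds seem to lack ions that are plainly there in the raw spectra.

Upland clones could be erased likewise if their background mismatch is higher. Errors would pass for paternal alleles, and a technical difference would become an ecological finding.

So that result alone wouldn't suffice. Some apple genotypes look outcrossed against their own DNA at low coverage, even when ploidy, depth and kit match those of ordinary relatives. The reason is unknown, and I can't say whether your shrubs do it. Find out by preparing one to three 2X replicates of every mother alongside the embryos. If upland replicates agree with lowland ones, the shared cutoff is reasonable and the failures suggest outcrossing. If they score low too, fit separate upland cutoffs, and don't infer a father for any embryo that matches its mother as well as her own replicates do.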